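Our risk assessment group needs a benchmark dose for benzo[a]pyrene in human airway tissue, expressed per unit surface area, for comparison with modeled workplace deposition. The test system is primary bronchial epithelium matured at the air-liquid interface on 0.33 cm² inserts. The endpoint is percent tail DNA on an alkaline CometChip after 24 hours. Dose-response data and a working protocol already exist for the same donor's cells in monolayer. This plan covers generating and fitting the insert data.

The benchmark dose depends heavily on the repair inhibitor concentration, so that will be fixed first. Hydroxyurea (HU) and cytarabine (AraC) expose bulky adducts by trapping excision intermediates as breaks. Monolayers tolerate 1 mM HU with 10 µM AraC, but differentiated cultures show increased damage with vehicle alone. Carrying that recipe over could compress the response and make benzo[a]pyrene appear less potent.

1. We will pilot 0, 0.125, 0.25, 0.5 and 1 mM HU at a 100:1 molar ratio to AraC, in the basal medium for all 24 hours. Our provisional working pair is 0.25 mM and 2.5 µM. It derives from one laboratory's limited work and must be verified for this donor.

2. After washing away mucus, we will apply vehicle or 0.57 µg/cm² benzo[a]pyrene in buffered saline with 0.5% DMSO. Surface dose is concentration times volume divided by area, so each treated insert receives 25 µL of 7.5 µg/mL. Doses effective in monolayers may be too low here.

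3. Scraped cells will be digested in 0.025% trypsin with 0.75 mg/mL collagenase for 10 minutes at 37°C. We will add trypsin inhibitor, disperse, dilute and promptly load 40 µm microwells.

4. Using median tail DNA per insert, we will select a pair that reveals the response without causing cytotoxicity. Controls should lie near 20% and not exceed 20–30%.

5. The main series will span 0.04–1.14 µg/cm², with and without that pair, and each arm will have its own vehicle. Doses of 0.23 µg/cm² or less may give no significant signal.

6. We will confirm CYP1A1 induction and assess apical lactate dehydrogenase and barrier resistance, especially at the top dose with inhibitors.

7. We will fit the noncytotoxic doses in the inhibitor arm, using a prespecified increase over its vehicle as the benchmark response. The report will give the estimate, its confidence limits and the inhibitor concentrations to which it applies.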